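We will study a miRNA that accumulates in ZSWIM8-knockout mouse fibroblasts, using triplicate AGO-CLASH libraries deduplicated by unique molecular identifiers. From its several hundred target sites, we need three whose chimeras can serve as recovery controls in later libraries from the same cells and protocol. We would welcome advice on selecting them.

PCR duplication would be most reviewers' objection, but your molecular identifiers deal with that.

I also considered whether an early event was being taken for a finished one. In searches for degradation triggers, abundant chimeras can mislead, probably because binding usually needs extensive 3′ pairing to cause decay. There, one filters on pairing and conservation of both segments, ranks by 3′-region binding energy and, as reports are mixed, checks against known triggers.

That problem requires a further step between measurement and goal, and you have none. You want chimeras that are readily recovered, which is exactly what counts measure. Rank the sites by deduplicated count and take the three that are most consistently abundant across replicates.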